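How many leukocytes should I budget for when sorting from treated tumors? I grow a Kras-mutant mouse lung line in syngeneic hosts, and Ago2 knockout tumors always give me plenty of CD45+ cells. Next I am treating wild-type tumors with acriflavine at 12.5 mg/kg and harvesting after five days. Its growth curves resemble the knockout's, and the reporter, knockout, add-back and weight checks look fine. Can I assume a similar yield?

**Best answer:** Budget for about half the yield per milligram of your vehicle tumors, even if deletion gives you triple.

Your edit touches only cancer cells. Acriflavine circulates through the whole mouse and, being a topoisomerase inhibitor too, may harm proliferating leukocytes. That explanation is unproven, and blocking host Ago2 could also matter, but none of your checks measures either. The estimate rests on one model and dose, and reports elsewhere are mixed, so run a pilot.

Weigh each tumor and use counting beads to get CD45+ cells and subsets per milligram, on day five and again later. If numbers drop, look at spleen, blood and dosed knockout tumors. Depletion there implicates something beyond Ago2 in the cancer cells.

Before treating these samples as equivalent, run both interventions in normal and Rag2-deficient mice. Divide each group's mean volume by its control's, and test the intervention-by-host interaction on log volumes. Without T and B cells, expect the knockout's ratio to approach 1 while acriflavine's may stay near 0.5. Unless infiltration and immune dependence both agree, keep using the knockout for mechanism and try a different compound.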